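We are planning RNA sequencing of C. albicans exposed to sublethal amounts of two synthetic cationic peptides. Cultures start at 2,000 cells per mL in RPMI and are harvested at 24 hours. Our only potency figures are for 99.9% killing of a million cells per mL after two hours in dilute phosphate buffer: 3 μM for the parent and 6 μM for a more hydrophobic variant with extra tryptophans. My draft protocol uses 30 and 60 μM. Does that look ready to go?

Change the variant's dose first, because it may belong below 6 μM. Hydrophobic, aromatic peptides can retain much of their activity in salt. Your cultures also have far fewer cells and longer exposure, and inhibition is easier than killing. The variant could therefore halt growth at its buffer value, while the parent might require roughly thirtyfold more than its own.

Spend a day on an XTT plate in RPMI at 2,000 cells per mL, with twofold steps from 100 down to about 0.4 μM. Read each peptide's IC90, where metabolic activity falls by 90%, at 24 hours. Take a quarter to a half of that, adjusting to leave enough biomass for RNA.

If that is impossible, try 1.5 to 3 μM for the variant and 24 to 45 μM for the parent. Retained killing in saline would support the variant's lower dose.

These ranges are extrapolated, and the fractions are unvalidated for transcriptomics. Include a dilution plate on the day, and sequence only cultures with substantial growth, below control levels, and largely intact membranes.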